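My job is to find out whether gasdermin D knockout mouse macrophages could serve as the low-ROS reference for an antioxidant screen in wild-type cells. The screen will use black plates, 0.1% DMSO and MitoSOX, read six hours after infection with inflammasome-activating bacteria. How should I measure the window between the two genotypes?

The group meant to read high is also the one being damaged. If damage extinguishes signal, I'll miss its most affected members. Degenerating myelin poses a similar problem: thin stretches can look like gaps under a confocal microscope, probably because they're too dim.

My wild-type cells will burst while knockouts keep fluorescing. The window will look too narrow, and I might reject a good reference.

I'll therefore test both genotypes, infected and uninfected, with and without 5 mM glycine. It keeps cells from rupturing without disabling gasdermin pores, so any concealed wild-type excess can appear. It goes in an hour before infection and stays through reading, and if the window depends on it, the screen itself must include it too. Before trusting the window, I'll confirm in supernatants taken before staining that glycine brings wild-type lactate dehydrogenase release down to the knockouts' level.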